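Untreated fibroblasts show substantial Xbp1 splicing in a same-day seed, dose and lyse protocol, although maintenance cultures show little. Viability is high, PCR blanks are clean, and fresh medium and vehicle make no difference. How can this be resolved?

Separate seeding from dosing by at least 24 hours. The likeliest cause is replating itself, which can activate IRE1 in perfectly viable cells as they attach and spread. In MC3T3-E1 cells, splicing peaks around six hours after plating and settles by 24, though your fibroblasts may differ. That would explain the quiet maintenance cultures and why changing medium or vehicle does nothing.

Confirm this with an untreated time course, sampling the source flask, the suspension before plating, and wells at 3, 6, 9, 24 and 48 hours, plus your usual lysis time. Extract and amplify everything together, including a positive control such as 100 nM thapsigargin for four hours. If splicing rises and then fades, dose at the earliest time after the peak that it matches the flask.

If the suspension is already positive, harvesting is contributing, so shorten trypsinisation, pipette gently, spin at about 200 g and plate promptly. Avoiding trypsin will not prevent a response to spreading, however. If splicing persists at 48 hours, check density and plate conditions, aiming for about 70% confluence at dosing and avoiding edge wells and long spells on the bench. If it stays high regardless, compare how wells and flasks are collected, and lyse both directly after removing the medium.

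Should the protocol have to fit into one day, seed plates ahead so that only dosing and lysis fall on the day. Do not rely on fibronectin or collagen coating to shorten the wait, since faster attachment does not mean recovery. Keep time-matched untreated controls either way, because replating stress can alter the drug response and cannot simply be subtracted.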